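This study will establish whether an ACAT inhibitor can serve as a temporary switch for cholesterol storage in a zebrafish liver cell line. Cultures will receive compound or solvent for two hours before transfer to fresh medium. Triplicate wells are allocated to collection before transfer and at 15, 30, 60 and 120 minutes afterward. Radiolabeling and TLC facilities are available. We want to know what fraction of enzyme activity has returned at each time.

The primary endpoint will be activity in solubilized cells supplied with excess cholesterol. Oleate labeling of living cultures is unsuitable because inhibition rapidly enriches the enzyme's surroundings in cholesterol, inflating esterification once the compound leaves. Total cellular cholesterol can miss this local change and will not be used as a correction.

Each well will be dissolved in buffer containing 2.5% CHAPS and 1 M KCl. We will combine 10 µL with 100 µL of mixed micelles made of 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. After five minutes on ice, about 10 nmol of labeled oleoyl-CoA on albumin will start a ten-minute reaction. Extracted cholesteryl ester will be separated by TLC and counted.

Activity equals blank-subtracted dpm divided by the product of dpm per pmol, minutes and milligrams of protein. The recovered fraction is treated activity over solvent activity at the same time.

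These conditions come from mammalian cells, so a pilot will check whether 37°C suits the fish enzyme, whether the reaction is linear, and whether cultures collected before transfer retain dose-dependent inhibition.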